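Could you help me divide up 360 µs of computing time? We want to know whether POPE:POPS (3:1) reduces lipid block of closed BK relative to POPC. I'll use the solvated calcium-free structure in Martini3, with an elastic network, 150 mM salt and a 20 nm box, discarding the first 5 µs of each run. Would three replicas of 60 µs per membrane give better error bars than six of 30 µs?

Lipid mixing is the usual anxiety, but discarding 5 µs should cover it in a fluid Martini bilayer of that size.

My concern is that all your replicas are held near the same starting structure. Replication measures scatter within the states that a model can reach. If the relevant state is out of reach, the runs can agree closely and all miss it.

You want the closed pore, which in atomistic work usually narrows, dewets and takes in tails. The Martini3 version can remain full of water for tens of microseconds, possibly because of the network. Expect such a pore to hold only a few lipid beads, mostly headgroups, with fewer in POPE:POPS. You might publish that as reduced block when neither pore was blocked. With water excluded, occupancy rises sharply and the membrane difference can all but vanish. The evidence is limited, and your network may differ, so count cavity water.

Spend the allocation on four conditions, with each membrane both wet and dry, and three independently built 30 µs replicas of each. For the dry ones, remove the cavity water and apply a spherical flat-bottomed restraint to water alone. In GROMACS, give it a negative radius, initially −1.1 nm, and set every water's reference coordinates to the cavity centre. Tune the radius and force constant in short runs. Keep the protein aligned with the sphere using backbone restraints of about 1 kJ/mol/nm² in all four conditions. Then calculate one membrane difference for the wet pore and another for the dry, each with error bars from its own replicas.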